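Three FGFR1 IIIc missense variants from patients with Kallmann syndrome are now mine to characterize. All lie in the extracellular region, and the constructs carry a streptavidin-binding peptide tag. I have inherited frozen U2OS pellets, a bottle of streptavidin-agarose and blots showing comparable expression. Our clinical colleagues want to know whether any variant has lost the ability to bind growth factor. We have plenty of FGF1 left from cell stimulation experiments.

My worst mistake would be calling a defective receptor functional, and using the spare FGF1 invites it. That protein can stick to the resin directly. With background as large as the true wild-type signal, a variant that binds nothing would seem to keep half its activity. FGF1 remains fine for stimulating cells, but the beads get FGF2, more basic though it is.

After capturing receptor from about two million cells per sample and washing, I'll rotate the beads with 5 µg FGF2 for one hour at 4°C. A matching tube will contain just resin and ligand. The washes are lysis buffer with 0.3% Nonidet P-40 and then PBS, after which I'll blot Laemmli eluates for both proteins.

The FGF1 problem is poorly characterized, and I can't assume FGF2 is clean on our bottle either. I need to see the resin-only band fall well below wild type. Then I can subtract it and normalize to captured FGFR1. Any variant that looks normal gets a downward titration before I comment on affinity.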